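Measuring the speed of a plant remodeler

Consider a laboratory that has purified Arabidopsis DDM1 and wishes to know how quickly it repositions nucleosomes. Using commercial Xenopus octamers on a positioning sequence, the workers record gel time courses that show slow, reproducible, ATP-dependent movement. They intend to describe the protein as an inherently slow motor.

A sliding rate depends on the histones as well as the motor. Yeast INO80, for example, works dozens of times faster with yeast histones than with frog histones, although it senses flanking DNA normally with either. Whether a plant enzyme behaves similarly has to be measured.

Prepare a small batch of nucleosomes containing all four Arabidopsis histones on the same DNA. Assay both substrates with saturating enzyme at identical temperature and ATP, sampling early enough to catch the rise. If the rate constants differ, adopt the plant substrate, and retain a frog histone only after checking it against that batch.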